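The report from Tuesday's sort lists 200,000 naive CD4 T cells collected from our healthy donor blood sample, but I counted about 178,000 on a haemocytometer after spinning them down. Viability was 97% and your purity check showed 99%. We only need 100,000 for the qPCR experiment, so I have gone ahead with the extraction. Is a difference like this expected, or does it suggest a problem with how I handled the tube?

Yes, that difference is expected, and nothing suggests a handling problem. You recovered 89% of the reported number, which is good after a sort and a spin.

The sorter counts the events it directs towards the tube, and a few of those never reach the liquid. A few more cells stay on the plastic or leave with the supernatant. The haemocytometer is also approximate: counting 100 to 200 cells carries a sampling error of about 7 to 10%, nearly the size of your gap.

With 97% viability, 99% purity and well over the 100,000 cells you need, you were right to go ahead. Use equal RNA input across samples for reverse transcription and normalise to your reference genes as usual. For future sorts, asking for 20 to 30% more cells than you need will usually cover these losses.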